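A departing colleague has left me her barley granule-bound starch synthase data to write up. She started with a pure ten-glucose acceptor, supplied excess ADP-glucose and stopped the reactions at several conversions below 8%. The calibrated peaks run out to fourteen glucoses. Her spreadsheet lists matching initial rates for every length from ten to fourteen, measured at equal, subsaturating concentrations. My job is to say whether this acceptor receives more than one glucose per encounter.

Can I use the ordinary Poisson baseline? It fails when an acceptor's products react faster than it does, which happens with this enzyme when seven glucoses become eight. Her chains start at ten, and the rates are flat throughout the observed range, so the baseline is sound. I'll calculate the share of products with multiple additions and compare it with x/2, where x is fractional conversion. An excess that persists on extrapolation to zero conversion will support processivity on this acceptor. Her existing measurements are enough.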